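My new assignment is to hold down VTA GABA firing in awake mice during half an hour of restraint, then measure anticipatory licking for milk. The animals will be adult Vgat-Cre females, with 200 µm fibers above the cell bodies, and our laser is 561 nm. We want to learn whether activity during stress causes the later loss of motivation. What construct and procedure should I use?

The half hour is what gives me pause. I need the last minute of a perturbation to be as potent as the first, and living things often grow less responsive with exposure, probably by adapting. People put through a social stress test a second time may no longer dwell on it afterward, even though their pulse still rises.

For me, a steady laser reading could be as falsely reassuring as that pulse. The neurons might be active again for most of the restraint, licking would fall as usual, and I'd acquit the cells by mistake.

My instinct would be eArch3.0, for its big currents. But in these particular neurons its inhibition can taper within a minute, whereas eNpHR3.0 can cover 30 minutes. That has no established explanation and isn't consistent across labs, so I must verify it here.

I'll inject 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per side, wait at least four weeks, and use about 10 mW continuously, in fluorophore-only controls too. In optrode pilots I'll plot firing relative to unlit restraint over the whole session, finely during the first minute, watching for a climb toward baseline. I'll also record past light offset, to catch any rebound when licking would be tested.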